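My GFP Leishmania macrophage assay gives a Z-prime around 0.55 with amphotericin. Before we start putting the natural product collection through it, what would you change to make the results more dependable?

A Z-prime of 0.55 is good enough to screen with, provided it holds across three separate days. I'd concentrate on false and missed hits:

- Measure macrophage survival, ideally by nuclear counts in the same wells, since host toxicity also lowers GFP.
- Read sample-only wells and wash before reading, because natural products can fluoresce or quench. Flavonol aglycones at tens of micromolar may mimic surviving parasites despite washing and blank subtraction, so also read treated, uninfected macrophages. Count stained amastigotes for these flavonols and anything raising that background, even if apparently inactive.
- Wash off free promastigotes before dosing, and keep parasite passage low and infection stage consistent.
- Give every plate DMSO, amphotericin and uninfected controls, with DMSO matched at 0.5% or less. Fill edge wells with PBS to limit evaporation.

Pilot a plate or two in duplicate, at around 10 µM for compounds or 20 µg/mL for extracts, tracking amphotericin's EC50 each run. Confirm hits by dose response and Giemsa counts, aiming for tenfold selectivity.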